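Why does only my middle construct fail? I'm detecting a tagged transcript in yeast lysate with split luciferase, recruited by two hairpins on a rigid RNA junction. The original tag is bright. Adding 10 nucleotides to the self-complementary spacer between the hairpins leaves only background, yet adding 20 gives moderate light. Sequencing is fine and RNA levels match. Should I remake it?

Remaking it probably won't help, because the hairpins likely face the wrong way. Your spacer supplies both helical strands, so rotation is roughly (added nucleotides ÷ 2) × 33 degrees. Ten gives 165 degrees, about a half turn, which can extinguish signal even with flexible protein linkers. Twenty gives 330 degrees, restoring orientation, and the extra distance merely dims it. Distance alone cannot explain that recovery. The conversion is inferred from one scaffold family, so check your predicted folds for pairing and misfolding, then test intermediate lengths to locate the trough.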